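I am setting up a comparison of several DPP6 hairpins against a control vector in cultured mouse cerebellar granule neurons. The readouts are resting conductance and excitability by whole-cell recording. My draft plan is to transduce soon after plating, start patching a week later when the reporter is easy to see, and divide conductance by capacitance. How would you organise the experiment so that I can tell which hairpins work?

The most important change is to record at days 14–18, counted from plating. At days 8–10 these neurons are still changing electrically. They stabilise at about two weeks, when DPP6 knockdown changes conductance much more, so your draft could make a good hairpin look inactive. Neither same-day controls nor dividing by capacitance can recover an effect that has not developed.

1. Plan backwards from that window, with enough feeding and spare coverslips to keep healthy cells until day 18. Get extra cells from extra preparations, never from an earlier start.

2. Confirm maturity in control-vector cells. They should fire strongly and repetitively during current steps without sodium channel blockers, and resting potential and input resistance should show no trend across days. If the culture protocol is unfamiliar, pilot control and knockdown cells near days 10, 14 and 18, then fix the window.

3. Interleave all conditions. Calculate G = ΔI/ΔV from small steps near rest, and record capacitance, resting potential and threshold current.

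4. Check the phenotype. Expect depolarisation, higher input resistance, a severalfold lower threshold current and unchanged capacitance. Good hairpins may tie near a floor of very roughly 1 nS, which you should estimate from your own cells.

5. Check specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Resting conductance should lose its sensitivity to pH 6.0, zinc or muscarine, consistent with loss of a TASK-3-like current. Judge acid block by conductance, since acid also blocks sodium channels and confounds threshold. Hairpin-resistant DPP6 should restore the resting properties.

The evidence on timing is qualitative and comes from one laboratory. It does not give the size of the early underestimate, separate maturation from longer hairpin exposure, or show that rankings change with age. The pilot will show how much timing matters in your cultures.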